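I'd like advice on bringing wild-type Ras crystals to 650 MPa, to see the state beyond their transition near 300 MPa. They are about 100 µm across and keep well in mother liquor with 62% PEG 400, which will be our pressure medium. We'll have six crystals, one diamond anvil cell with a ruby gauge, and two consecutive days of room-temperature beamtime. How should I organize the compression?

The usual first concern is that the pressure medium will damage the crystals, but yours already keep well in it. More important is that your destination lies on the far side of a structural change, which the whole lattice must make without losing its regularity. Such collective changes are probably slow, and pressure that outruns them would leave a jumble of conformers that cannot give sharp reflections.

For your crystals, that means a continuous ramp will extinguish diffraction at around 300 MPa. You could spend all six that way and go home believing that they tolerate less than half the pressure you need.

The remedy is known from experience with Ras: give the crystal an overnight hold well before the transition. Nobody has established that a very slow crossing, or a rest at 650 MPa, can replace it.

On the first day, collect an ambient reference in the same medium, then bring a fresh crystal to about 200 MPa by evening. Don't edge closer, since deterioration is already worsening by 270 MPa. Leave it for 12–16 hours, and don't unload it just because the pattern weakens. On the second morning, read the ruby again and continue upward. I'd suggest 50 MPa every 5–10 minutes, though that rate is only a reasonable guess. At 650 MPa, start collecting when both the pressure and the cell dimensions are steady.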